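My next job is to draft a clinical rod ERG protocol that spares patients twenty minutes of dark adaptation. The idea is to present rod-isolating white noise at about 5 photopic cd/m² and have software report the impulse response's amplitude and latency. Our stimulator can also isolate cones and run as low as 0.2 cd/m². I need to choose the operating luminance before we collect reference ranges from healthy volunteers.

A rod-isolating stimulus doesn't guarantee a rod-shaped response. Anaesthetized mice expressing human L-opsin give an inverted, cone-like one at around 2.5 to 10 cd/m², possibly through rod-cone interaction. Labs disagree in their findings, and people needn't behave like mice, so I have to look in our own volunteers. Otherwise, the software might build a rod reference range from the wrong waveform.

I'll record a few people twice with rod and cone stimuli at 0.2 and 5 cd/m², allowing full adaptation for the dim reference and matching each pair's mean luminance and chromaticity. Then I'll cross-correlate with the targeted pigment's excitation and plot the signed traces over identically analysed steady-light recordings.

If a reversal reproduces above noise, I'll bracket its onset with intermediate levels. My first attempt at sorting will use signed correlations with the dim rod trace and the flipped cone trace for that level. Reversed traces will be documented apart from the reference data.

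I'll adopt 5 cd/m² only if it gives a repeatable, normal rod waveform without dark adaptation. Failing that, I'll go dimmer.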